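A plant geneticist naturally assumes that a PCR band of wild-type length means an intact gene. In polyploids, however, primers can copy a same-sized relative once insertions interrupt both true copies. Wild-type controls conceal this, because their proper template wins.

Similarly, an antibody band near 50 kDa in unreduced leaf extract can pass for a disulfide-linked complex when it is probably background on abundant Rubisco. For unknown reasons, reductant removes it, so the control looks clean.

Both impostors occupy the expected position and vanish from the control.

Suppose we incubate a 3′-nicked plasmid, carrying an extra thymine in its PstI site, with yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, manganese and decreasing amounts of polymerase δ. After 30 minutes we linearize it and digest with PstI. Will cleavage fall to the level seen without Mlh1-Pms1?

| Case | Expected | Impostor | Misleading control |
|---|---|---|---|
| PCR | Intact gene | Related locus | Wild type |
| Blot | Complex | Probably Rubisco | Reduced extract |
| Digest | Repaired DNA | Nicked, unrepaired DNA | No Mlh1-Pms1 |

Expect a somewhat higher floor, easily mistaken for repair by traces of polymerase. PstI cuts the insertion-free strand even without repair, and a neighbouring Mlh1-Pms1 nick in the other strand finishes the break.

Measure that floor by leaving out only polymerase, keeping Msh2-Msh6 and its nicking partners, and subtract it. Avoid subtracting a reaction without Msh2-Msh6, where extra strand displacement can inflate background. For mispair dependence, use the mispair-binding mutant Msh2-Msh6(F337A).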